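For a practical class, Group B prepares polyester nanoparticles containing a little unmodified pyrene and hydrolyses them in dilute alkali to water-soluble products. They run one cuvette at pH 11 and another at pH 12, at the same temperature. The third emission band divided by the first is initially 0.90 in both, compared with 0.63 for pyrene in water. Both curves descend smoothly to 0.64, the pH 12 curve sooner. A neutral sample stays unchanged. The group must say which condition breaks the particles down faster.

Question 1. When would a falling ratio be the wrong sign of degradation to look for, and does that apply here?

Answer. It is the wrong sign when intact particles already give a water-like value, as pyrene end-labelled poly(ester amide) particles do. Those rise from about 0.61 and can peak before degradation ends. Group B's unattached probe starts at 0.90, far above water, so it really does begin in a less polar interior. The ordinary interpretation applies.

Question 2. What does the descent mean?

Answer. Hydrolysis removes that interior and exposes pyrene to water, which strengthens the first band relative to the third. The steady neutral sample argues against simple leakage as the explanation.

Question 3. How should the conditions be compared?

Answer. Find when each curve crosses its midpoint, (0.90 + 0.64)/2 = 0.77. Each crosses only once, and the earlier crossing indicates faster breakdown, here at pH 12. Report these as half-times of the fluorescence change, because half the signal change need not mean that half the ester bonds are cleaved.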